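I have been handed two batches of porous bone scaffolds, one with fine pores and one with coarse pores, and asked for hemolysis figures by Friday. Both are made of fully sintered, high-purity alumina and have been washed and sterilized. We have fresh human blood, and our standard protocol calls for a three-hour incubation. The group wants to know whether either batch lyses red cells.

Hemolysis readings arise when damaged red cells release hemoglobin, which stays in the supernatant after the intact cells are spun down. The number reflects whatever damage has accumulated by the time I stop the incubation. That makes me ask whether anything in these tubes will keep changing afterward.

With a ceramic that dissolves or exchanges ions, such as a calcium magnesium silicate, it would. The medium goes on shifting, and a clean early result can hide substantial lysis by the next day. For such a material I would read at both 1 and 24 hours, each with its own controls.

These pieces are sintered alumina, though. It is essentially inert in buffered saline, and changing the pore size does not make it soluble. Damage from surface contact is what the standard assay is built to detect, so I will follow our protocol as written.

1. I will wash the erythrocytes and make a 1% suspension in sterile phosphate-buffered saline.
2. I will prepare three tubes per batch, with the same scaffold mass and suspension volume in each.
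3. I will add a saline negative control and a water-lysed positive control at the same cell concentration, plus scaffold blanks without cells.
4. I will hold everything at 37 °C for three hours, pellet the cells, and spin the supernatants once more to remove any grit.
5. I will subtract absorbance at 700 nm from absorbance at 541 nm, then subtract the matching blank to get A.
6. I will compute percent hemolysis as 100 × (A_sample − A_negative)/(A_positive − A_negative).

The conventional limits apply, with under 2% counted as non-hemolytic and over 5% as hemolytic. If the controls behave and both batches fall under 2%, I will report both as non-hemolytic in the three-hour assay and send the figures on.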